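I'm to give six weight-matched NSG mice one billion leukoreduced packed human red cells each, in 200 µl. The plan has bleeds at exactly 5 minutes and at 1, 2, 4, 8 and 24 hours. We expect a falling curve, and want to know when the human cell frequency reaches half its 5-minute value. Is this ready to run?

Everything will be scaled to a reading taken after the process has begun. If such a reading catches a passing low, the return from it looks like growth. That is the trouble with unwashed, leukocyte-enriched whole blood in these mice: by 5 minutes some cells are missing, probably sequestered, and normalized red cells then tend to exceed 100% over 2–4 hours.

But that distortion requires a rebound, and my product is leukoreduced packed cells, which decline without one. Some will leave before the first bleed, but I've only been asked how quickly the frequency halves from then on.

So the plan can run as written. I'll normalize to 5 minutes, expect a decline that reaches half at roughly 4 hours, with wide variation, and read off each mouse's 50% crossing.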